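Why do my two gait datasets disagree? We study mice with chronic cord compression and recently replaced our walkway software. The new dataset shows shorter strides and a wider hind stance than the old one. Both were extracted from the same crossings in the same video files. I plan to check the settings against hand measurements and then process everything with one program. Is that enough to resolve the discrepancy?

Yes, go ahead. Short, wide steps need more investigation when you compare animals or sessions that could differ in pain. A sore mouse may guard its paws and look weaker than it is, which calls for sensory testing and independent measures of motor capacity. Your datasets, however, describe the very same footfalls. Whatever a mouse felt contributed identically to both, so the discrepancy comes from processing.

Start with the distance calibration along and across the walkway, using an object of known size in the image. Then check the definitions. One program may measure stance between paw centers and another between inner edges. Look also at detection thresholds, mislabeled paws, and whether partial strides at either end of the field are included.

Next, hand-score a selection of crossings without looking at either output. For each program, plot its difference from your measurement against the mean of the two. A constant offset suggests a landmark definition, while a proportional one suggests scaling. Correct the settings, lock them, and reprocess all the videos with one version.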